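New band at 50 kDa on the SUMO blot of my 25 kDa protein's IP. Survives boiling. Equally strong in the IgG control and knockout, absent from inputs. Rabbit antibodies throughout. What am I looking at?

That's almost certainly the heavy chain of your IP antibody. Reduced rabbit IgG releases a 50 kDa heavy chain, which your anti-rabbit secondary detects directly. This explains why it appears equally in the IgG control and knockout but never in the inputs. To confirm, probe a duplicate strip with secondary alone, ideally including a lane with just the IP antibody. The band should still appear.

It could be hiding something real, since one SUMO adds about 15 to 20 kDa on a gel and would put your protein at 40 to 45 kDa. I'd try these fixes in order:

1. Switch to a secondary that prefers native IgG, such as TrueBlot or VeriBlot. Reduce and boil the samples thoroughly so it ignores the IP antibody. A light-chain-specific secondary also clears the 50 kDa region, but lights up 25 kDa, right on your unmodified protein.

2. Blot with a directly labeled SUMO primary, or use a mouse anti-SUMO with a secondary cross-adsorbed against rabbit IgG. Check whether you need SUMO1 or SUMO2/3.

3. If the background persists, crosslink the antibody to the beads with DMP or BS3. Wash off uncoupled antibody before the IP, elute with 0.1 M glycine at pH 2.5, and neutralize. Add reducing buffer only after removing the beads.

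For the repeat, add 20 mM fresh N-ethylmaleimide at lysis, because ordinary inhibitor cocktails don't protect well against SUMO proteases. If your antibody recognizes denatured protein, heat the lysate in 1% SDS and dilute it tenfold into Triton buffer before the IP, which also strips away SUMOylated binding partners. Keep the antibody to 1 to 2 µg per IP.

A convincing conjugate will show up at the same size with both the SUMO and target antibodies, and will be missing from your knockout and IgG lanes. Expect it to be faint, as often only a few percent of a protein is modified.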